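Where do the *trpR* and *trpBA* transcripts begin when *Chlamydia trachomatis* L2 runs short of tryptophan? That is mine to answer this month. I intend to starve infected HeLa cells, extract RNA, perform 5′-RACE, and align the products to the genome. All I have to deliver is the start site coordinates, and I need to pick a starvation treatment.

The usual first choice would be tryptophan-free medium, and it suits this job. I'd distrust it if I were interpreting a flat *ytgCR* 3′:5′ ratio, since it starves the bacteria without polarizing that transcript. That would call for adding 120 µM indolmycin. But I'm only locating 5′ ends, which requires active promoters, and withdrawal alone activates both of these.

I'll use the medium by itself, confirm *trpB* induction against a fed culture, and map the starts from independent RACE preparations.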